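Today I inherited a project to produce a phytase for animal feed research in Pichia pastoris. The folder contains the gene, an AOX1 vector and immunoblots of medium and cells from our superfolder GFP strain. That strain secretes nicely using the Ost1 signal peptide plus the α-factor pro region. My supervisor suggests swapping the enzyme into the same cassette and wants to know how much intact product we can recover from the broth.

Those GFP blots cannot choose a leader for my enzyme. With superfolder GFP, the pro region mainly compensates for poor posttranslational entry into the endoplasmic reticulum, a problem Ost1 already solves. Even for that reporter, the host matters. The hybrid does well in Pichia, but in wild-type Saccharomyces cerevisiae it trails Ost1 alone and loses more through Vps10. Changing the protein can reorder things again, and simply copying the cassette could cost me half my yield or more.

I will therefore build three versions, using Ost1 alone, the hybrid and the complete α-factor leader. I will verify single-copy integration, induce them side by side at our intended expression level, and immunoblot both broth and cells.

I also need to check cleavage, because the strongest band may still carry part of its leader. Direct Ost1 fusions tend to be cleaner. I will compare sizes after deglycosylation and use mass spectrometry if they are ambiguous.

Other groups have found no consistent winner, so my own measurement of correctly processed phytase will decide.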